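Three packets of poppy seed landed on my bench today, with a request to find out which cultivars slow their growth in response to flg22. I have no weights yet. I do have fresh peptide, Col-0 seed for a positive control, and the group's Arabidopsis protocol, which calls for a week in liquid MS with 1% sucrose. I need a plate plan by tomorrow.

I should leave sucrose out of the treatment medium. Copying our recipe could make responsive poppies look insensitive, and Col-0 would give me no warning because it is inhibited even with sugar present.

I can still germinate on sucrose-containing MS agar for two to five days. Then I'll move seedlings into 500 µL per well of sugar-free MS with vitamins, pH 5.7, adding 5 µM flg22 or water. They will get six days at 23–25 °C with 16 hours of light daily. I want at least eight seedlings per treatment and an independent repeat.

The sugar effect has not been widely checked, so my first plates will also include both treatments at 1% sucrose, with the same MS strength and no medium changes anywhere. I'll settle the medium by looking for healthy mocks and reproducible inhibition.

My score will be 100 × (1 − treated mean / mock mean), kept separate by cultivar, medium and experiment. A reduction of around a quarter would be reasonable for poppy.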